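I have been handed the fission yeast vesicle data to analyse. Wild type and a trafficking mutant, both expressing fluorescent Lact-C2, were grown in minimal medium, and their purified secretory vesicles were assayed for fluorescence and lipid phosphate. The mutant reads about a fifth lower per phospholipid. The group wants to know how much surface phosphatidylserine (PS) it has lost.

Vesicles can carry Lact-C2 fluorescence without containing any PS. In budding yeast grown in synthetic medium, this background may reach two-thirds of the control signal, which would turn my one-fifth drop into a loss of three-fifths. That estimate is tentative and may not transfer between species, so I need my own.

I will request vesicles from a PS synthase deletion expressing the same probe, growing all three strains in identical ethanolamine-supplemented minimal medium. Using fluorescence per phospholipid, I will calculate remaining exposure as (mutant − PS-free) / (wild type − PS-free).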